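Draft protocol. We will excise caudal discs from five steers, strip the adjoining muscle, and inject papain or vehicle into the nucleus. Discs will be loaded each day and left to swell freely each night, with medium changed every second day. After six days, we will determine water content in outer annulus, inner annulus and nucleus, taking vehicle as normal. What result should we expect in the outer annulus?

Comments. The draft labels one condition normal without measuring whether it is. If that condition has strayed, every judgement made from it is off by the same amount. Field biologists face this when they treat a bat's skin temperature before flight as warm: the skin is sometimes still cold, so torpid spells get scored as ordinary.

Your "normal" may stray upward. Vehicle outer annulus can gain water in culture, probably because its surrounding tissues are gone. You may therefore find papain annulus drier than vehicle, and call it dehydrated, when it is close to its native state. Results elsewhere are mixed, so establish which group changes:

1. Randomize each steer's discs to day 0, vehicle and papain, and fix a margin for calling two groups equivalent.
2. Wash all discs alike, and sample day 0 discs before culture.
3. Weigh about 50 mg per region immediately, and lyophilize to constant mass.
4. Compare each cultured group with day 0, accounting for animal.
5. Report dehydration if papain is below day 0. If vehicle is above day 0 and papain's interval is within your margin, report that treated tissue lacked the swelling seen in controls.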